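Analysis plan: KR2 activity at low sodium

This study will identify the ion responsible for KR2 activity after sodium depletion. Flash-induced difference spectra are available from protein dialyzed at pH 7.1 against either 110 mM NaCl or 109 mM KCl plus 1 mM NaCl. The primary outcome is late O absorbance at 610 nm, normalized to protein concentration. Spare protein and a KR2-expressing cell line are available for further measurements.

Because KR2 weakly transports potassium, the KCl sample cannot represent residual sodium alone. We will add a reference containing 1 mM NaCl and 109 mM non-transported N-methyl-D-glucamine chloride at identical pH and ionic strength. The potassium contribution will be calculated as O(KCl) − O(reference). Reports from different groups conflict, so the analyst must check this assignment against a potassium titration at fixed sodium. Transport claims will require voltage-clamp recordings with corresponding intracellular solutions. Loss of O will not be scored as proton pumping, since its amplitude can vary independently of transport.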